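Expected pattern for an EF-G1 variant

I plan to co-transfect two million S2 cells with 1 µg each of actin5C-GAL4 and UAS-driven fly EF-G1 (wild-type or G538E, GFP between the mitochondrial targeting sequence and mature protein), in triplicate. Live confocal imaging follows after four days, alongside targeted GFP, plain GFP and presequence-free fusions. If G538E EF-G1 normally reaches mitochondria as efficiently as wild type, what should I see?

G538E should look like wild type. In transfected cells, both fusions should label puncta and short tubules throughout the cytoplasm, matching the targeted GFP control, with little diffuse signal and a largely dark nucleus. Brightness will vary widely with plasmid uptake, but at similar expression levels the mitochondrial fraction of the fluorescence should be about the same in all three replicates.

The N-terminal presequence directs import and is cleaved in the matrix. Placing GFP behind it leaves that signal exposed and keeps the fluorophore attached to the mature protein. Residue 538 lies far from the presequence, so the substitution could impair translation while leaving delivery intact.

Four days of GAL4-driven expression could overload import in the brightest cells and leave some protein outside mitochondria. However, both fusions share the promoter, DNA dose and presequence. If they import equally well, any overflow should affect them similarly, and moderately expressing cells should still show the mitochondrial pattern clearly.

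Plain GFP should fill the cytoplasm and nucleus. The presequence-free fusions should lose the mitochondrial pattern. At roughly 105 kDa they are too large to diffuse readily through nuclear pores, so they should be cytosolic unless a signal within EF-G1 carries them into the nucleus. These controls show what failed targeting looks like, and both targeted fusions should be easy to distinguish from them.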